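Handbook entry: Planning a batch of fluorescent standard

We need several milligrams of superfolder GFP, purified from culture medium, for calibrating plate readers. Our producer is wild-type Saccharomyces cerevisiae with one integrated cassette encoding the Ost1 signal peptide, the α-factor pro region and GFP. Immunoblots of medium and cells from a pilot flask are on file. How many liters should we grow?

Settle the leader first, because this one probably inflates the volume required.

1. Fuse GFP directly to Ost1, preserving signal peptidase cleavage and dropping the pro region, Kex2 site and spacer. The pro region mainly rescues this GFP's posttranslational entry into the endoplasmic reticulum (ER), and Ost1 already delivers it cotranslationally.
2. Blot medium and cells from single-copy integrants of both designs beside known GFP amounts. Although the hybrid leaves the ER faster, it loses more to the vacuole through the sorting receptor Vps10. The penalty may be about threefold, but that is an inference, so measure it.
3. Check product size, since a standard should be cleanly cleaved.
4. Divide the mass needed by the product of the better titer and your fractional purification recovery. This gives the culture volume.
5. Reconsider if the host or protein changes. The hybrid serves this GFP well in Pichia pastoris, and labs report differing rankings for other proteins, fluorescent ones included. Compare yield and processing with Ost1 alone, the hybrid and the complete α-factor leader.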